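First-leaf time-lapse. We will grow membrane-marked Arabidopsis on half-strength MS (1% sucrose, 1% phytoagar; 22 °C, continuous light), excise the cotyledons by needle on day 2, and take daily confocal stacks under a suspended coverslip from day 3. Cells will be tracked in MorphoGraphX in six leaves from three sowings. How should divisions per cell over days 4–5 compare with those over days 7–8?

I start from what the leaf is doing. At days 4–5 it is a tiny primordium with cells dividing almost throughout. By days 7–8, cells towards the tip are expanding and differentiating, and division is increasingly confined to the base and the stomatal lineage.

If I got the wrong comparison from healthy-looking plants and clean segmentations, where would it have arisen? I would first suspect which cells were tracked. As the leaf outgrows the field, keeping only the base would inflate the late rate, while missing small stomatal daughters would deflate it. But erasing the decline would take a strong bias, and tiled stacks can cover a leaf this size.

I would also wonder whether cotyledon removal and repeated imaging had shifted development in every plant alike. To reverse the comparison, the injury would have to stall division through day 5 and then release it. With sucrose supplied, two days of recovery and a coverslip that doesn't press on the leaf, a modest delay seems much likelier.

I therefore expect clearly more divisions per starting cell over days 4–5 than over days 7–8. The later divisions should be mainly basal or stomatal, and their total number may still be substantial because there are many more cells.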